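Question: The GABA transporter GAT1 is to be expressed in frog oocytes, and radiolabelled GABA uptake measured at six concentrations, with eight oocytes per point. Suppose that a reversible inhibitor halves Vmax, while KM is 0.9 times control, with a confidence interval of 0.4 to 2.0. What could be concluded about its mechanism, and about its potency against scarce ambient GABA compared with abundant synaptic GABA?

Model answer: Any claim about mechanism here leans on a loosely determined constant, measured in a protein that passes through several shapes as it works. The more substrate such a protein receives, the more it gathers in the shape preceding its slowest transition. An inhibitor selective for that shape gains strength, while the accompanying fall in KM may be too small to see.

At the serotonin transporter, the enriched shape faces inward, and the gain can be about threefold. Whether GAT1 and this compound behave similarly is unknown, but the supposed data allow it. Relative KM equals f + (1 − f)Kiu/Kic, where f is the fraction of Vmax remaining, and Kic and Kiu are the inhibition constants at rest and at saturation. Fourfold stronger inhibition at saturation predicts 0.5 + 0.5 × 0.25, or about 0.63. The interval contains both this and 1, so assuming equal potency could understate the effect on synaptic GABA uptake.

The compound is therefore only apparently noncompetitive, and its IC50 may fall severalfold at high GABA. A reduced Vmax beside an unresolved KM cannot establish otherwise. To decide, measure whole inhibition curves in one batch of oocytes at 0.05, 1 and 5 times KM, with uptake linear and preincubation matched. Divide the low-GABA IC50 by the high-GABA IC50. A narrow confidence interval around 1 would support substrate independence, whereas one lying above 1 would show an uncompetitive contribution.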